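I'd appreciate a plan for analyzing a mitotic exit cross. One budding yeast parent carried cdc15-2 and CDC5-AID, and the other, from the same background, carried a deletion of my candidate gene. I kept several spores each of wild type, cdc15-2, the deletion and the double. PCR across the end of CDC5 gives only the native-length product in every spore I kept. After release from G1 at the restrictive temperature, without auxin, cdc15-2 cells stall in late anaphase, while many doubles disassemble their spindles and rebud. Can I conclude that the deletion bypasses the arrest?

You can analyze this as ordinary suppression. A degron complicates such a cross when it is present in the cells being scored. It can lower its protein without auxin, and mutants may respond to that loss even when wild type does not. Cdc5 regulates mitotic exit, so its tag would have deserved attention. Your PCR shows that all the retained spores inherited native CDC5, however, and the parent's tag cannot explain their behavior. You need neither a Cdc5 abundance comparison nor a parallel tagged panel.

Here is how I would proceed.

1. Confirm the deletion by PCR and cdc15-2 by sequencing. Temperature sensitivity is an unreliable way to genotype a strain in which it may be suppressed.
2. Grow independent cultures of all four genotypes, using different spores as replicates. Synchronize them in G1 and release them together into the same warm bath.
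3. Sample until well after wild type has finished mitosis. Score coded slides for budding, nuclear division and spindle disassembly. Check that the doubles really pass through anaphase, so that cells delayed earlier are not counted as having exited.
4. At a time chosen in advance, subtract the fraction of cdc15-2 cells that have exited from the corresponding fraction of doubles. Give a confidence interval based on variation among cultures.
5. Examine the deletion alone against wild type to see whether it changes cell cycle timing generally.
6. Return the candidate gene to the double on a low-copy plasmid, with an empty vector as the control. The gene should restore arrest.

If the difference holds across spores and is reversed by complementation, report that the deletion suppresses the cdc15-2 exit defect at this temperature. Reserve the claim of a complete Cdc15 bypass until you have tested a null allele, since the temperature-sensitive protein may retain some activity.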